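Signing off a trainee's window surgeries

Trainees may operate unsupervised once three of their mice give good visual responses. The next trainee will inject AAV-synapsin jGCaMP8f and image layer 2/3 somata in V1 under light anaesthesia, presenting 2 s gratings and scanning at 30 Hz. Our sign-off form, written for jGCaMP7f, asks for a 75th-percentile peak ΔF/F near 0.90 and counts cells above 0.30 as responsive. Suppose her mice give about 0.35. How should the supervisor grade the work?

In this preparation, jGCaMP8f gives smaller grating-evoked peaks than jGCaMP7f, despite its larger single-spike response. Expect roughly 0.4 times the 7f value at the 75th percentile. The form's target therefore makes normal 8f recordings look weak.

1. Obtain control recordings from 8f mice prepared by an experienced surgeon, using the same gratings at 30 Hz. This step matters most, because an amplitude target belongs to its indicator, stimulus and frame rate. Other jGCaMP8 variants cannot stand in: 8m gives peaks similar to 7f, and 8s gives larger ones.

2. Process the control and trainee recordings with the same baseline definition, neuropil correction and cell inclusion rules that were used for the form. Each of these choices affects ΔF/F, so a change could be mistaken for a difference in surgical skill.

3. Take each cell's peak ΔF/F at its preferred grating, then calculate the 75th percentile across all cells. Restricting the calculation to responsive cells would produce a different summary from the one on the form.

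4. Compare the control value with 0.90. Where they disagree, the first thing to try is rescaling the form by an 8f-to-7f ratio measured with this stimulus and frame rate. A ratio of 0.4 would give 0.90 × 0.4 = 0.36. Single-spike ratios are unsuitable because they would move the target in the wrong direction.

5. Replace the 0.30 floor with a statistical test, such as a one-way ANOVA at P < 0.01 for increased fluorescence during stimulation. The two indicators give similar responsive fractions by this test, whereas the old floor discards real 8f responses.

6. Grade each of the trainee's mice against the 8f controls, and write the indicator, stimulus and frame rate beside the revised target. Expect the controls to lie near 0.36, and sign off her three mice when they fall within the control range.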